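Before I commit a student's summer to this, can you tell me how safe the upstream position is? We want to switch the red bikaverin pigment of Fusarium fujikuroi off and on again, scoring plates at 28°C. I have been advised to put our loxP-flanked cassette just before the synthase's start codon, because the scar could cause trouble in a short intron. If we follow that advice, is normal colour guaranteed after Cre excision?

No, but it is the better design. In Fusarium graminearum, a loxP scar just upstream of a pigment gene's start codon can be nearly harmless, whereas one in a short intron can substantially impair function even with all splice signals intact. The full cassette switches the gene off from either place. Results differ between labs, and your gene, species and temperature lie outside that comparison, so regard the scar as a possible partial loss of function until you have checked.

Have your student insert the cassette 7 bp before the start codon, confirm integration and pigment loss, and single-spore purify twice. Then apply Cre alongside a no-Cre control, and pick excisants with a three-primer PCR that distinguishes wild-type, disrupted and excised alleles.

Reserve time to grow equal plugs of those excisants next to the wild type and disrupted parent at 28°C, recording the first day of colour and its depth. Go ahead with the upstream build, expecting most of the colour back, and switch to scarless replacement if it comes late or stays pale.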